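An ecotoxicologist would naturally assume that two soils wetted to the same percentage of their capacity are equally moist to an earthworm. But the customary percentage suits artificial soil. Natural soils grip water in finer pores, and the same setting can leave worms far too dry.

A bioprinter might similarly expect a printed gel to be nearly as stiff as a casting of the same ink. Printed into a bath of gelatin particles, it can be over ten times softer, probably because trapped particles melt away and leave pores. In both cases, an expectation formed on one material hides how different the next one is.

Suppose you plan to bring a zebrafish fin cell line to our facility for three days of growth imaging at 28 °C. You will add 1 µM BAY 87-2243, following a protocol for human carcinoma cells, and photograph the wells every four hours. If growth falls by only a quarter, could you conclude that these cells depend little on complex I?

We would ask first where your setting came from. A value fitted to one system assumes that system's responsiveness wherever it goes. The human cells correspond to the artificial soil or the casting, and the dose to the rule taken from them. If fish cells are less sensitive, much of their complex I will still be working, and you will understate their dependence on it.

We cannot tell you that zebrafish are less sensitive. We check because these doses transfer poorly: mouse melanoma cells can require about twenty times the human dose of this compound, yet grow more slowly well short of blockade.

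Book an oxygen consumption titration first, reaching at least 20 µM. Subtract the rotenone/antimycin A background from each FCCP-uncoupled rate, and select the lowest dose that brings it near zero. Then image parental and complex I knockout cells at that dose, with pyruvate and uridine. Slower growth in the knockouts signals off-target activity, whereas a high concentration alone does not.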